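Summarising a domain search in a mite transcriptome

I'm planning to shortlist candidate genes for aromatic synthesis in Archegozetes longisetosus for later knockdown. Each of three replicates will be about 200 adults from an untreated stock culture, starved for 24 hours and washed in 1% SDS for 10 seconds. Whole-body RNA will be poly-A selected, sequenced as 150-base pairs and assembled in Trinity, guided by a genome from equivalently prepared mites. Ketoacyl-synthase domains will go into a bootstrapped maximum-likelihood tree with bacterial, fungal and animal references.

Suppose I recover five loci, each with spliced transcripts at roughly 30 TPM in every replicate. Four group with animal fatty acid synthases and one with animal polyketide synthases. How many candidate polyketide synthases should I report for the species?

My first concern is whether a microbial synthase could pass as a mite gene. Starvation reduces gut contents and SDS removes surface material, but neither clears internal bacteria, and a genome from similarly prepared mites could share them. Poly-A selection depletes bacterial RNA, although oligo-dT can retain A-rich strays. To change my count, however, a contaminant would have to be spliced, reach about 30 TPM consistently and group with animal enzymes. That is very unlikely for a bacterium, and the tree also argues against fungi or dietary algae.

Could the preparation hide a gene? Starvation may lower biosynthetic expression, but all five loci remain well expressed. SDS and handling might discharge the defensive oil glands, yet ten seconds is too brief to reshape transcription if extraction follows promptly, and the cuticle shields the RNA. Trinity can inflate counts through isoforms, but I am counting genomic loci.

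Fatty acid synthases also carry ketoacyl-synthase domains, which explains the other four hits. I would report one candidate polyketide synthase, alongside four putative fatty acid synthases. This is the number detected in adults under these conditions, and that locus is my first knockdown target for testing a role in aromatic synthesis.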